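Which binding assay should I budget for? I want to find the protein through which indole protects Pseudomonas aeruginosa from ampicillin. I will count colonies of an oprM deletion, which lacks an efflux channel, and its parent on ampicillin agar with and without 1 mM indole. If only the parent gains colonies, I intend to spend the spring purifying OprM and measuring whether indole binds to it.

Best answer: Retest the deletion at lower and higher indole doses before purifying anything. On ampicillin agar, P. aeruginosa oprM mutants lose protection at one concentration yet are protected at another, so your comparison could wrongly make OprM look indispensable.

Choose ampicillin doses that inhibit both strains strongly and similarly. Plate both at 0, 0.25, 1 and 2 mM indole, with and without ampicillin. At 24 hours, divide each antibiotic count by its antibiotic-free partner. If any indole dose reproducibly raises the mutant's fraction above its zero-indole value, drop indispensability as your reason for purifying OprM.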